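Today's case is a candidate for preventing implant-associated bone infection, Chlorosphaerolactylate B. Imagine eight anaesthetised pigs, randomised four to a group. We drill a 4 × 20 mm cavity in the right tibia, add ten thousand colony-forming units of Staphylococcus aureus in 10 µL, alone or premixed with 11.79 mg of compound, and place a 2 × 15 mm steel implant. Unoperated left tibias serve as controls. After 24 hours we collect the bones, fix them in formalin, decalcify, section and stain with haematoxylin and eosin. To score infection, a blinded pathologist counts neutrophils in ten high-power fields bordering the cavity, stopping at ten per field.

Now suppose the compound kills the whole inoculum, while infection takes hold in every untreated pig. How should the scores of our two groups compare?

We are using neutrophils as a stand-in for bacteria, so we must ask what else would bring them to the edge of the cavity. Drilling crushes bone and marrow, causes bleeding and leaves dead tissue, and we then add a foreign body. All of this recruits neutrophils within hours, and the response is around its height at one day. Had we waited until the surgical inflammation subsided, persistent neutrophils would be a much better sign of infection. At 24 hours, however, even a sterile cavity should be bordered by plenty of them.

Would that background be large enough to hide the difference? Infected bone may well contain many more neutrophils, but we stop counting at ten per field, giving a maximum of 100 per pig. Ten neutrophils is a small number for a high-power field at the edge of a fresh wound. A sterile field containing twenty and an infected field containing two hundred would both score ten. The treated pigs are therefore likely to reach or approach the ceiling, leaving little room for the untreated pigs to score higher.

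Our left tibias will not expose the problem, because they were never drilled and cannot show what surgery alone does. Blinding prevents observer bias, but it cannot recover differences that the cap has discarded. To detect killing at this time, we should culture the surrounding bone and sonicated implants quantitatively, taking care to dilute or neutralise carried-over compound. If we want a histological measure, we need a later endpoint and controls given a sterile implant.

As designed, we should expect both groups to score high, probably near the maximum, with little or no difference between them, even though the compound has prevented every infection.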